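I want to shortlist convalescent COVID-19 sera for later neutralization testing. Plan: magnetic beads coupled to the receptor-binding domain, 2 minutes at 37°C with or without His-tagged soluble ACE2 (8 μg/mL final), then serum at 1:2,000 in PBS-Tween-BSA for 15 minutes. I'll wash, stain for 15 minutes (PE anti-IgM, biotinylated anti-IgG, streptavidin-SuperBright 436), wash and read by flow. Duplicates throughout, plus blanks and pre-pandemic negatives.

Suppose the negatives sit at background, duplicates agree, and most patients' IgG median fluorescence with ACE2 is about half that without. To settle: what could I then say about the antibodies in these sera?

Let's start with what meets the bead. ACE2 at 8 μg/mL is roughly 90 nM, while RBD-specific IgG at 1:2,000 is probably below 1 nM. ACE2 has both a head start and a large excess, so we have a sensible competition assay.

Could ACE2 dim the signal without competing, by coating beads or upsetting detection? It would have to remove half the signal that way. Yet it is a trace protein beside the BSA, Tween discourages sticking, and we wash before staining. Our detection reagents recognize neither ACE2 nor its His tag. A nonspecific effect that large is very unlikely, whereas specific binding to RBD is just what we expect.

Next, do we fill every site? With an affinity in the low tens of nanomolar and typical association rates, we get roughly 70–90% occupancy within a few minutes. Tight-binding antibodies can also capture sites as ACE2 comes off. Both effects make us underestimate competition somewhat, so they can't explain away the drop.

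Finally, how far does competition take us towards function? ACE2 is bulky and can exclude antibodies that bind beside its footprint as well as within it. Some antibodies also neutralize through other RBD sites or other parts of spike. That limits our wording, but it is acceptable for a shortlist.

So we could say that most of these patients have anti-RBD IgG, and that about half its binding signal, perhaps somewhat more, comes from antibodies that compete with ACE2 at or near the receptor-binding site. Those are good candidates for neutralizing antibodies, although we haven't shown 50% neutralization or counted half the antibody molecules. We should shortlist on the absolute ACE2-sensitive signal alongside percentage inhibition, since half of a strong response is more promising than half of a weak one, and let the neutralization assay establish potency.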